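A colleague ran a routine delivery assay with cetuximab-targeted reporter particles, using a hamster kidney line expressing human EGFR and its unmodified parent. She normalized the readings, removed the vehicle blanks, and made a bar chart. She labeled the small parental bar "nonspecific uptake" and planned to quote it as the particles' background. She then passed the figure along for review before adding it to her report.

Block both lines with free cetuximab before calling that bar nonspecific. Although cetuximab misses mouse EGFR, it probably recognizes hamster EGFR, so much of the parental signal could be receptor-dependent. Add the blocker an hour early, keep it present, and titrate from about 80 µg/mL until inhibition plateaus. Within each line, the blocked reading is background, and unblocked minus blocked is receptor-dependent delivery. Evidence for the hamster route is limited, so a parental drop needs knockdown or knockout to confirm its cause. Meanwhile, relabel the bar "independent of human EGFR."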